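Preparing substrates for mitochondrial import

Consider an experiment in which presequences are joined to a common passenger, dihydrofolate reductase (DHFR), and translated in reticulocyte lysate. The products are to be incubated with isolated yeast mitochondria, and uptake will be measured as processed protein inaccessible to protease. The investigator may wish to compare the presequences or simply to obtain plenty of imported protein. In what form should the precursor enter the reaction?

For comparisons, every precursor should enter untreated. Ammonium sulfate precipitation followed by solubilization in 8 M urea is widely used to assist import, but its effect depends on the substrate. It decreases import of fusions with the strong Oxa1 and Su9 presequences and increases import with the weak Atp5 presequence, abolishing the real advantage of Oxa1 over Atp5. The decrease may reflect removal of helpful lysate factors or aggregation of the precursor, and the matter is undecided. Neither half of the treatment should be presumed harmless.

To perform the assay, equilibrate 50 µg of mitochondria at 30°C for ten minutes in import buffer containing 2 mM ATP and 2 mM NADH. Add lysate last, at 1% of the volume. After 5 or 15 minutes, dilute tenfold with ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4. Remove external protein with 100 µg/ml proteinase K for 30 minutes on ice, and stop digestion with 2 mM PMSF. Analyze the products together with input lanes and a reaction lacking membrane potential.

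Oxa1-DHFR needs two further precautions. It imports less well without Tom70 and Tom71, so the strain should have these receptors. It also aggregates and loses much of its import within ten minutes at 100-fold dilution at 30°C without mitochondria. Neither condition impairs Atp5-DHFR, and neither effect is established for Su9. Where predilution of Oxa1-DHFR is unavoidable, 30 mg/ml bovine serum albumin preserves import, although it is not a proven remedy for urea-treated protein.

When yield is the aim, Oxa1 and Su9 fusions should still stay in their lysate. For other presequences, other passengers or purified precursors, the outcome is open and cannot be inferred from strength alone. Import equal treated and untreated inputs from a single preparation in parallel, at the intended time and temperature and with the controls above. Choose denaturation only when it delivers more protected mature protein.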